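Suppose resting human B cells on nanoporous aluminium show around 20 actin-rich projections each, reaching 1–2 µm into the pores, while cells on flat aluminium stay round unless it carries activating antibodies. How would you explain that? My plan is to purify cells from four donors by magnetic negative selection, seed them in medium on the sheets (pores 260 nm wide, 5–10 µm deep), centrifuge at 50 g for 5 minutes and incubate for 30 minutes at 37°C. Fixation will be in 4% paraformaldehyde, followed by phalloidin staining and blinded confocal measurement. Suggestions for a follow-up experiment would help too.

My first thought is that resting B cells already carry dynamic, actin-rich microvilli, roughly 100 to 200 nm across. A 260 nm pore could admit one, and confinement and membrane curvature could stabilise it and favour further actin assembly. A flat surface offers no such guidance, so spreading there needs a receptor signal.

Could the spin simply push the cells into the pores? A lymphocyte's buoyant mass is roughly ten picograms, giving about 5 pN at 50 g. Forcing membrane into even one pore that narrow would take tens of piconewtons or more, and I need to explain twenty projections still present half an hour later. The spin should only bring cells into contact.

I also wonder whether phalloidin trapped in pores, together with confocal axial blur, could imitate projections. Nonspecific staining should appear in cell-free pores too, and could extend down their full depth. Discrete structures continuous with the cell and ending at 1–2 µm fit real protrusions much better. Axial resolution of roughly 0.6–0.8 µm makes their lengths approximate, but is unlikely to create them.

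I would therefore read this as topography inducing or stabilising actin-based protrusions without an added activating ligand, with the antibody-coated flat surface showing that the cells can respond normally. Whether the pores also activate the cells is the next question. I would compare porous and flat sheets with matched oxide chemistry, measuring early calcium signals and phospho-Syk, then CD69 after several hours, with anti-BCR as the positive control. Latrunculin should prevent the projections, while Src or Syk inhibition would show whether they need receptor signalling. Staining for BCR and CD45 would test whether the projections concentrate receptor while excluding phosphatase, and a series of pore widths would test the role of confinement.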